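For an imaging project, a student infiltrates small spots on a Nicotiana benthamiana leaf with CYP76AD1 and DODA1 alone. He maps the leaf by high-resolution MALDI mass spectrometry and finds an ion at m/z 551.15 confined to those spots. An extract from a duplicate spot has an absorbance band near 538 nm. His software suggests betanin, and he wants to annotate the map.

Which betacyanin should he expect? Gomphrenin I is the leading candidate, on limited evidence. He supplied no glucosyltransferase, and a host enzyme probably glucosylates betanidin at position 6, whereas betanin requires position 5.

Would greater mass resolution settle it? No. These isomers have identical masses, and both absorb near 538 nm.

What should he do before annotating? He should chromatograph the extract under conditions that resolve gomphrenin I and betanin standards, match retention times, and spike with each separately. Only the matching standard should give one larger, unsplit peak.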